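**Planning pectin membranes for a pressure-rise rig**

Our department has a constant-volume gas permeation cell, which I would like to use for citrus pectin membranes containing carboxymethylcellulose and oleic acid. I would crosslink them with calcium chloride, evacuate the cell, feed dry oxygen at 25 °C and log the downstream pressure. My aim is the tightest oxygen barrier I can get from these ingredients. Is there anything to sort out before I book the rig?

**Best answer:** Your pressure trace comes from oxygen dissolving in the membrane, diffusing across and collecting in a known volume. The steady slope, minus the leak rate, gives the molar flow through the gas law. Dividing by area and pressure difference gives permeance.

That number belongs to the membrane, and it depends on which salt supplied the calcium. Dry pectin passes less oxygen when made with calcium propionate or acetate than with equimolar chloride, so a chloride-only plan misses an easy improvement. The reason is unsettled. These salts lift the casting pH from about 3.5 to about 4.5, which could free more carboxylates to bind calcium, or the anion itself could affect how the chains pack.

Here is what I would do.

1. For each batch, put 3.0 g pectin, 0.90 g carboxymethylcellulose and 0.30 g oleic acid into 75 mL water.
2. Weigh 354 mg anhydrous calcium propionate, or 335 mg of the acetate monohydrate if that is all you have. For control batches, weigh 279 mg calcium chloride dihydrate. Each supplies 1.9 mmol, and going higher can crack your membranes.
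3. Take the salt up in 25 mL water and add it to the briskly stirred blend at 75 °C. Give it half an hour of stirring, then let it cool.
4. Spread it with the blade set to 1.2 mm and allow 18 hours at 40 °C. Expect a thicker liquid with propionate, but membranes of similar strength.
5. Run at least four independently cast membranes per salt, and multiply each permeance by that membrane's thickness.

Don't drop the controls, because not every lab gets the same result. If the two groups look alike, inspect for cracks and pinholes, test the seals, and make sure the slopes are above what the rig can just resolve. Go back to chloride only once those are cleared. If propionate comes out lower by more than the membrane-to-membrane spread, make it your standard.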